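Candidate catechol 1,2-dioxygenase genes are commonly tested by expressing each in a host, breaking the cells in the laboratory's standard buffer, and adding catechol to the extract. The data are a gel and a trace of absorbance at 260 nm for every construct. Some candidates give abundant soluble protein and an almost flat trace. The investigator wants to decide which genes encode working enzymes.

A lysate rate reflects both what a protein can do and how much of that ability survives preparation. We can write the net rate as enzyme amount × intrinsic activity × fraction still active. A gel estimates only the first factor, so a flat trace cannot separate the other two.

The last factor can be tiny. Roche cOmplete EDTA-free protease inhibitor can leave less than a tenth of the activity, and EDTA is nearly as harmful. Freezing can destroy activity, and a day of refrigeration can halve it in crude extract. This knowledge rests on one yeast enzyme, so each candidate needs checking. The steps follow from that.

1. Keep the active fraction high. Lyse fresh cells cold, near pH 7.5, without cocktail or EDTA, and assay promptly without freezing.
2. Measure product formation at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Include known-active and empty-vector controls, and subtract the latter's slope.
3. Convert the slope using the product's millimolar absorption coefficient. Activity in U/mL equals (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).
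4. Vary the cocktail alone by lysing halves of one fresh pellet with and without it. A control from another species cannot substitute, because its sensitivity may differ. Neither can desalted old lysate, because reversibility is unknown.
5. Add cocktail to some inhibitor-free lysate at the original dose and exposure time. Activity that appears on omission and falls on addition establishes interference, so score the gene functional and repeat earlier negatives.
6. If proteolysis appears, test single inhibitors likewise, or purify promptly, desalt and store at 4°C.

Only when fresh, inhibitor-free material stays inactive does the reasoning lead to iron loading, tag placement or other substrates.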